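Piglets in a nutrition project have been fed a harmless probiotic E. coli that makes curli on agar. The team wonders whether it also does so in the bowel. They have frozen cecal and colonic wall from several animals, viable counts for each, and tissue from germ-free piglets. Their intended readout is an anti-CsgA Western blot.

The procedure follows from where CsgA can end up. Assembled fibers resist SDS and cannot enter a gel. Freed subunits travel as monomer, near 15–17 kDa, or dimer, at about twice that. Thus:

Total CsgA = released CsgA + CsgA still aggregated.

Bands report just the first term. With cultures, one formic acid exposure usually makes that term large. With gut tissue, nearly everything detectable can stay in the second, possibly because debris shields the fibers. A missing monomer therefore cannot show that the total is zero.

First, use the resistance to SDS to enrich the fibers. Powder both tissues under liquid nitrogen, boil 50 mg in 500 µL of SDS sample buffer for 10 minutes, and sediment at 25,000 × g for 5 minutes. Wash twice in 500 µL of water.

Next, and most importantly, move CsgA from the second term to the first. Under a fume hood, suspend the solids in 500 µL of 90% formic acid. Freeze it all for 1 hour at −80°C and freeze-dry for 24 hours in acid-tolerant equipment. Complete three such cycles with fresh acid, each acting on what the last left behind.

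Finally, look for both terms. Resuspend in 50 µL of 1× SDS sample buffer, spin at 25,000 × g for 2 minutes, and at once run 20 µL of supernatant, unboiled, through 5% stacking and 12% resolving gels. Blot both layers, wells included. Signal restricted to a well calls for additional cycles, provided identically handled germ-free tissue, and ideally tissue bearing a curli-deficient mutant, lacks it. Acid-treated pure curli locates the bands but may come apart more easily than the samples.

This reasoning does not fix the number of cycles. Three comes from limited experience with Salmonella in mice, so verify the shift from well to bands in equal piglet aliquots treated zero, one and three times. Even full release may reveal nothing when bacteria are scarce, so weigh negatives against viable counts.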